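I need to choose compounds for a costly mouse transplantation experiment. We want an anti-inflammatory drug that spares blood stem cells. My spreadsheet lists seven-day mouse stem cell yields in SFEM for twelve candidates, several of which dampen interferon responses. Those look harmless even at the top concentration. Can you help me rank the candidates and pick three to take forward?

Reassuring yields like these can arise because albumin-containing SFEM promotes differentiation and inflammatory cytokines, which may replace the basal interferon signaling a drug removes. Higher concentrations may still miss the harm. Before ranking, retest each candidate against vehicle in both SFEM and low-inflammation polyvinyl alcohol (PVA) medium, using the same donors. Divide absolute treated stem cell counts by vehicle counts, and favor compounds whose ratios stay near one in both media at active doses. Flag losses seen only in PVA, although albumin binding could also explain them. Transplantation must then establish whether function is spared.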